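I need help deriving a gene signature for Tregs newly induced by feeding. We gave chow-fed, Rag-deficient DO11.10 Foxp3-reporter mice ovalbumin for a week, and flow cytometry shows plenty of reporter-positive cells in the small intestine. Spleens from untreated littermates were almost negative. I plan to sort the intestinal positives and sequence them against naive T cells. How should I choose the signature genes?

First establish which cells feeding induced. Without ovalbumin, this strain's intestinal Foxp3+ percentage can exceed wild type despite essentially no thymic and few splenic Tregs, so your signature could partly describe existing cells. They depend partly on diet and look thymic by Helios, Neuropilin-1 and demethylation.

Findings vary between labs, so measure percentages and counts in untreated littermates for each gut tissue and diet. If Tregs are present, transfer sorted naive Foxp3-negative cells into congenic hosts, confirm that conversion requires ovalbumin, and derive your signature from the converted donor cells.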